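A marker that can move between cells makes recipients look like producers. Two things I have been reading bring this home.

In plant roots, a red fluorescent reporter is meant to stay in the endoplasmic reticulum of cells that make it. Some remains free, possibly through incomplete targeting, and spreads next door. The resulting halo passes for weak gene expression.

Nanovials are tiny cups that each hold a cell and catch its secreted antibody. During bulk loading, antibody drifts into other cups, and silent cells appear to secrete. A soluble blocker intercepts the strays during that step.

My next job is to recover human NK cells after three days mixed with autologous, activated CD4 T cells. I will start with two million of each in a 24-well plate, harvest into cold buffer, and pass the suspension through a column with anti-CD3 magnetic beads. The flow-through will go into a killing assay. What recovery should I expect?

The column assumes that whoever carries CD3 made it. The T cells are my bright root cells or secretors, and the NK cells are their neighbours. I therefore suspect low recovery, with the missing cells stuck on the magnet. I cannot borrow the blocking remedy, because the route here is contact, which my experiment needs.

NK cells in such cultures acquire surface CD3, in proportions ranging from a few percent to about two-fifths, and show dim CD4 too. Whether that is enough for magnetic capture is untested. If so, I would probably lose cells that received help.

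I will label the NK cells with CFSE before mixing, then count live, dye-positive singlets in a pilot's input, flow-through and retained fractions. An NK-only sample will show ordinary column losses. If co-culture increases retention, I will sort by dye and NK markers instead, keeping CD3-dim and CD4-dim cells.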